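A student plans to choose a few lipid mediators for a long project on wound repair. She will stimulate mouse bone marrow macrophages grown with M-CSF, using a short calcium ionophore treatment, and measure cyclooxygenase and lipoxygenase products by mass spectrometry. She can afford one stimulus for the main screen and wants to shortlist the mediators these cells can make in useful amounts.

**What could distort her shortlist?**

A brief ionophore pulse understates these cells' output, so she could discard good candidates.

**Which stimulus should replace it?**

Sterile-filtered Staphylococcus aureus-conditioned medium, at 1% for 3 hours, gives substantially more product overall than 15 minutes of 2.5 µM A23187.

**What should she do before dropping candidates?**

Because findings vary among laboratories, she should try both stimuli at both durations on her cells. Unless ionophore's best blank-corrected yield is at least as high with viable cells, she should draw her shortlist from the conditioned-medium profile.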